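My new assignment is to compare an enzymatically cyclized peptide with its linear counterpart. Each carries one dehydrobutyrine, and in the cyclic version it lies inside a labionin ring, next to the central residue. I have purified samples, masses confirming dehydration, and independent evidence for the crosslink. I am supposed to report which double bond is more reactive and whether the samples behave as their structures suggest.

I should resist ranking them by crowding. Labionin can activate its neighboring dehydrobutyrine despite the quaternary carbon, perhaps by distorting the alkene. I'll give both peptides (10 µM) a gentle treatment with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, then compare their +78.01 Da fractions after one and five hours. Seeing about three quarters of the cyclic sample labeled, and none of the linear, would not by itself suggest leftover dehydroalanine or failed closure. The precedent is slim, so I'll report the order I measure.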